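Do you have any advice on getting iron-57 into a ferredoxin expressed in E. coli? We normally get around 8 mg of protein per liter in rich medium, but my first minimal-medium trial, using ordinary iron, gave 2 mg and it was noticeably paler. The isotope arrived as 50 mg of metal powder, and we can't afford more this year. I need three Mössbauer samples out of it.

Your 50 mg should be plenty. A 400 µL sample at 1 to 2 mM iron-57 contains only 23 to 46 µg, or about 2 to 5 mg of protein for an 11 kDa, two-iron ferredoxin. The paleness suggests poor cluster loading, so fix that with ordinary iron first.

Try M9 with glucose, 0.2% casamino acids and thiamine. At an OD of about 0.6, add 2 mg of iron per liter as the citrate complex, 0.5 mM cysteine and 0.1 mM IPTG, then express overnight at 18 to 20 °C so cluster assembly can keep up. Compare the ratio of visible to 280 nm absorbance with your rich-medium protein. If it stays low, coexpress the isc operon or use an iscR deletion strain.

Dissolve the metal in a little warm 6 M HCl in a vented vial in the hood, allowing overnight if needed. Add about ten equivalents of citrate before raising the pH to prevent precipitation, and rehearse with ordinary powder. Eight liters will use 16 mg and should cover three samples even at your present yield, once loading is good.

If the protein remains pale, make apoprotein from a rich-medium prep and reconstitute anaerobically with DTT and a modest excess of ferrous iron-57 and sulfide. This uses very little isotope, but repurify by ion exchange, because stray iron will appear in the spectrum.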